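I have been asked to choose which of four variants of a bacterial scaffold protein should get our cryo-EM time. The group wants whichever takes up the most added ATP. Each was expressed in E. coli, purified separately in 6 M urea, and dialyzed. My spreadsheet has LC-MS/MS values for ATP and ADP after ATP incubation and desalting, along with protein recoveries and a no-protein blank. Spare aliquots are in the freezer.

I cannot rank these yet. Host nucleotide can outlast urea and dialysis, so the apparent winner might simply have started with more, and the no-protein blank would never show it. I have little basis for guessing how much.

I will rerun each batch with and without ATP, including ATP-only and buffer-only tubes. After subtracting the matching blank, I will divide moles of nucleotide by each sample's recovered monomer. The occupancy with ATP minus the occupancy without it gives the net gain, which I will rank on. Variants within replicate uncertainty count as tied.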